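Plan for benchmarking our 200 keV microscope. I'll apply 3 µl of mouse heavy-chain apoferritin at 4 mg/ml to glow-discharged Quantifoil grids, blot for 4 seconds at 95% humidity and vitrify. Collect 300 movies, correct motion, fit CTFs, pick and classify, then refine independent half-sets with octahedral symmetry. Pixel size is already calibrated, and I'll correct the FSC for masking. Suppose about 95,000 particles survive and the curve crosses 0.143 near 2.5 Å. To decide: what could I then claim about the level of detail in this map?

I could claim a global resolution of about 2.5 Å by the gold-standard FSC 0.143 criterion, with octahedral symmetry imposed. At that level the backbone should be clearly traceable and most side chains well defined, with many rotamers assignable and some ordered waters visible. Individual atoms will not be resolved.

The number is trustworthy because the half-sets are refined independently, so their agreement reflects reproducible signal. Correcting for the mask removes the correlation that masking adds, and the calibrated pixel size makes the conversion to ångströms reliable.

Could preferred orientation leave the map much blurrier in one direction than the global figure implies? That would need a substantial region of Fourier space to remain poorly sampled after symmetry is applied. Apoferritin is a nearly spherical shell that usually adopts a broad range of orientations, and octahedral symmetry makes each particle contribute 24 symmetry-related views. Even a favoured view is therefore repeated along several widely separated directions, and the x, y and z axes are equivalent. With 95,000 particles, there are about 2.3 million subunit images to fill in the coverage. Any plausible orientation bias is too small to change the claim, so there is no reason to tilt the stage or change the grid preparation.

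As usual, the figure is an average over the map. The helical cores should be a little sharper, and the termini and flexible surface side chains weaker.

For the benchmark record, I will write: "Mouse heavy-chain apoferritin was reconstructed to 2.5 Å at 200 keV from about 95,000 particles in 300 movies, using octahedral symmetry and the mask-corrected half-map FSC at 0.143." I will show the FSC curve beside a stretch of helix with its side-chain density.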